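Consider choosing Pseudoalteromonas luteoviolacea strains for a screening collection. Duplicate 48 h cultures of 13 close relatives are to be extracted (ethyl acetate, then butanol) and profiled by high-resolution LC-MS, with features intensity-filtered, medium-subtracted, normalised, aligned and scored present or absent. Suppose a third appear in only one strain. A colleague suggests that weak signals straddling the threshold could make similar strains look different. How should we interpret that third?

Let's follow a feature through the process. Ethyl acetate and butanol collect metabolites, but also medium components and plasticisers. Those are common to all strains, and the medium blank should remove most. Butanol also carries salt, encouraging adducts, so one compound can give several features. That inflates shared and unique counts alike.

Next we normalise, align and apply the threshold. Our colleague is right that a weak shared signal could cross it in only one strain. To overturn the reading, though, most singletons would have to sit near the cutoff with similar peaks just beneath it elsewhere. Such flicker would also tend to split duplicates. We should expect some, but this species is a prolific producer whose close relatives differ in biosynthetic gene clusters, so plenty of real singletons are likely.

We can therefore read that third as probably reflecting substantial strain-specific chemistry under these growth conditions, while treating the exact fraction as approximate and as a count of features rather than compounds. For selection, we group adducts and isotopes, favour features well above threshold in both duplicates, and check those masses in the other strains' raw traces. Then we choose strains that add the most complementary chemistry.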